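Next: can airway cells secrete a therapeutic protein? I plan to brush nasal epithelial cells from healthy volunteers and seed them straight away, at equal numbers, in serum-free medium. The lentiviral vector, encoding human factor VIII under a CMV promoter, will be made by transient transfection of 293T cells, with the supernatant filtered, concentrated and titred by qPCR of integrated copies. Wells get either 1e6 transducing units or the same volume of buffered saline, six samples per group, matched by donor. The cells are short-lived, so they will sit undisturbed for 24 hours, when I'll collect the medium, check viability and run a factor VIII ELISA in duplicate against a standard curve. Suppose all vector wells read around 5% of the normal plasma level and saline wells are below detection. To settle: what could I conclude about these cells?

CMV is highly active in 293T cells, so the producers will secrete factor VIII while making vector. Filtration lets it through, ultrafiltration can concentrate it, and some can pellet with membrane particles. The qPCR titre says nothing about this protein, and I never wash the inoculum off.

Could carryover be large enough? Five percent of normal plasma is roughly 5 to 10 ng/ml, only a few nanograms per well, which a concentrated stock could plausibly supply. Meanwhile, reverse transcription and integration take up much of the 24 hours, leaving little time for new secretion. Saline wells receive no producer material, so they cannot separate these sources.

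I could conclude only that vector wells contain factor VIII antigen, with secretion by nasal cells still unproven. I'll assay the same vector dose incubated in cell-free wells and add cells treated with vector plus a reverse transcriptase inhibitor. I'll also wash after transduction, sample the fresh medium as a baseline, and culture longer if viability allows. A rise after washing that the inhibitor prevents would support real secretion.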